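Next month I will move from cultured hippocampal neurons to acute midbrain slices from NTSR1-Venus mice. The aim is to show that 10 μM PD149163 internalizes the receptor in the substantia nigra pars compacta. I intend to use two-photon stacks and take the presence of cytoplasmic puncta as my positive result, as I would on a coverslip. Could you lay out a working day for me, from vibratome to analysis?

Change your definition of a positive result first. Cultured hippocampal neurons start with diffuse fluorescence, whereas these slices have receptor both on the membrane and in internal puncta before you add anything. Even an untreated slice would pass your test. What demonstrates internalization is an increase over that slice's own starting count.

In the morning, section at 250 μm and give the tissue 30 minutes in cutting solution at 33 °C. Then keep it in cutting solution containing 1 μM SR48692, a receptor antagonist, until each slice is needed. This is the preparation I would try first. You will still see puncta at the start, and any antagonist carried over will not stop 10 μM PD149163 from producing more throughout somata and processes.

At the microscope, switch to drug-free imaging solution, pick a field you can follow, and collect the baseline stack. Never skip this stack, because every later one is read against it. Apply the agonist and capture that field at quarter-hour intervals for an hour. Put untreated slices and slices given only antagonist through identical imaging.

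Before the next run, swap out tubing and other components exposed to agonist. Those exposed only to antagonist can be washed with 70% ethanol followed by water.

For analysis, hide the treatment labels, count vesicle-sized puncta by fixed criteria, and subtract each baseline from the later counts. Stimulated slices should pull ahead of controls within about half an hour.

Use your first few days to decide about the antagonist, because it has not been shown to outperform normal recovery. Hold half of each mouse's slices without it and stimulate both halves. Make pretreatment routine if it repeatedly gives a greater increase, or fewer starting puncta with no loss of response speed or size. If it offers neither, hold your slices in plain cutting solution from then on.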